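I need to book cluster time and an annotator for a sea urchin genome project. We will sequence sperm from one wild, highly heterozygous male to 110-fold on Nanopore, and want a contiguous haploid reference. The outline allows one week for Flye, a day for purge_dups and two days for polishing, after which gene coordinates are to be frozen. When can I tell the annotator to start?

This timetable runs in one direction, and assumes that a late cleanup can correct whatever went wrong early. But when competing versions of the data interrupt a reconstruction, throwing out the surplus product doesn't undo the interruption. That takes another build from less conflicting data.

The sperm collectively carry both of this male's haplotypes. I suspect they will leave duplicated loci and broken contigs, as happens in tunicates. We could then freeze coordinates on split genes, or have to annotate twice.

I'll put a decision point after the first purge. If duplication is low and contiguity adequate, the outline stands. Otherwise I'll map the reads to the full draft with LAST and last-split, remove those placed on flagged haplotigs, and reassemble from scratch. That cycle continues, with fresh depth cutoffs, until no haplotigs turn up. I can't know the number of cycles, so I'll request a renewable booking at a little over a week each.

I also need storage for every assembly, since an earlier one may win. The annotator starts after I've compared all rounds with the once-purged draft, excluded those losing BUSCO completeness, and polished the one that best combines high N50 with few duplicated BUSCOs.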